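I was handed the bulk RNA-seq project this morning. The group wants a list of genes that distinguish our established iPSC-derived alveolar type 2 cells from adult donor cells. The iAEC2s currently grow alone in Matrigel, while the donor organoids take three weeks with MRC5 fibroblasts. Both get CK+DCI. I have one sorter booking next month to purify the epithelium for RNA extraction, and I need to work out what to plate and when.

My instinct is to give everything MRC5, but within a week those fibroblasts lower SFTPC in iAEC2s and turn some into KRT17-positive transitional cells. Averaged into bulk RNA, that would look like an intrinsic difference. I'll keep the iAEC2s feeder-free.

They also grow faster, so I'll plate donor cells about 21 days before sorting and iAEC2s about seven, aiming for similar confluence. My report must list feeders and duration as remaining confounders. Since the effect is little tested across lines, I'll first check both markers in a one-week coculture pilot.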